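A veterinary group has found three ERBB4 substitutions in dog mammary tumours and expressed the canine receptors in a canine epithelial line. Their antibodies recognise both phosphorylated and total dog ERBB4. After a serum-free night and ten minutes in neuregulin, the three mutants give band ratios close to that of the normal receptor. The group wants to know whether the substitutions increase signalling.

First find how long these cells must be deprived before a known activating variant, such as human S303F, separates from its wild-type counterpart. The reason follows from what a band measures.

Phospho signal is proportional to receptor amount multiplied by phosphorylation per receptor. Dividing by total ERBB4 removes the amount, giving R = (variant phospho/total) / (wild-type phospho/total). Nothing in that division removes the culture's history, so R depends on medium, ligand and time. An activating variant can thus give R near one after a pulse, yet exceed one after days of the deprivation that reveals its growth advantage. The three substitutions remain undetermined.

It follows that lysates should come from growth-assay conditions. Withdraw the growth factor the line depends on and sample the controls over several days, with and without continuous 50 ng/mL neuregulin-1β. Eight days without EGF in 10% serum suits human MCF10A cells, but that guide rests on little evidence and may not transfer to dog cells. Test the mutants when the controls separate, call reproducible R above one activating, and take negatives into a second model.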